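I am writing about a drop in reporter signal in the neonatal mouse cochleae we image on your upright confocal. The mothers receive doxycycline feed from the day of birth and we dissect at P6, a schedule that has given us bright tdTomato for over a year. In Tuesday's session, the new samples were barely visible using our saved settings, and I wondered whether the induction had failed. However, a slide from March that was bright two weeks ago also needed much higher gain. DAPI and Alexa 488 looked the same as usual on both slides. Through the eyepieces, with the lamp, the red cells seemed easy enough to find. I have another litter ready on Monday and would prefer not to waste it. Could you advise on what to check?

The likeliest problem is the confocal's red channel, particularly the 561 nm laser or its equivalent. Failed induction would not dim your March slide, and the lamp still shows the cells. Please keep Monday's litter on the usual doxycycline and dissection schedule.

Before then, I would check these in order, using the March slide and a red fluorescent test slide:

- The laser may be weak or poorly coupled into its fiber. Ask us to measure power at the objective after warm-up and compare it with earlier readings. A low value probably means realignment or service.
- The saved settings may be loading differently. Compare laser power, dichroic, emission window, pinhole and detector mode with the metadata from a good image, then rebuild the channel, collecting roughly 570 to 630 nm.
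- The red detector may be faulty. If power and settings are normal, send the emission to the detector you use for Alexa 488. A restored signal points to the original detection path.

If repairs run past Monday, fix as usual and store the cochleae in PBS with 0.02% azide at 4°C in the dark, where tdTomato keeps for weeks. You could also use another confocal, or a 514 nm line if available. Keep Tuesday's slides for reimaging, and leave that session out of intensity comparisons.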